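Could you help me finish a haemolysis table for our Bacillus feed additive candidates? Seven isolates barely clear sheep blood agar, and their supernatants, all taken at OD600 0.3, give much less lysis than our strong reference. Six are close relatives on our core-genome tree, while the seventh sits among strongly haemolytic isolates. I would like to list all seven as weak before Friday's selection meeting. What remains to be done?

Leave all seven unresolved until you have tested denser cultures. Matching at one density assumes that strains develop activity at the same stage. In *Brachyspira hyodysenteriae*, an isolate can look weak on agar and in early broth, then equal the strong reference later. I cannot say whether yours will, so check directly.

1. Use pilot growth curves to choose an early and a later harvest. Sample later still if activity keeps rising.
2. Start with the seventh isolate, whose ancestry makes it most suspect, alongside one of the six.
3. Harvest independent cultures, with matched strong and weak controls at each density.
4. Test supernatants on washed sheep erythrocytes. From the absorbances, calculate percentage lysis as 100 × (sample − sterile broth)/(detergent − sterile broth). Dilute if lysis saturates.
5. Compare with the reference separately at each density, correcting for multiple comparisons and judging gaps against control spread.

List an isolate as weak only if it stays clearly lower at both harvests. Any that catches up is strong in capacity and density dependent. Neither result establishes safety in feed.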